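A silent sensor is easily taken to mean that its aptamer, a short target-binding DNA strand, does not bind. Yet the signal can disappear at one temperature and return at another while binding continues, probably because temperature changes the strand's starting shape and hence how much it refolds.

Lung cell comparisons invite a similar misjudgement. Alveolar cells taken from tissue depend on fibroblasts in culture, but those same helpers push stem-cell-derived alveolar cells away from their identity. Under matched conditions, the derived cells seem worse than they really are.

In each case, the verdict partly measures how well one chosen environment fits each candidate.

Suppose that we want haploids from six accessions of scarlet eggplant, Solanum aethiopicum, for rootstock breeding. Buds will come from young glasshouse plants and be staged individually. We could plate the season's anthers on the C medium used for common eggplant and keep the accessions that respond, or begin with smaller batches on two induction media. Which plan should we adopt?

The accessions take the place of the strands and cells, and the borrowed medium is their imposed environment. The first plan risks rejecting capable rootstock parents, so adopt the second.

In common eggplant, some genotypes form only callus on C medium but direct embryos within a month on a zeatin riboside medium. That finding is unexplained and rests on one family. For scarlet eggplant it is a suspicion, which this check should settle.

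1. Find the anther length richest in vacuolate microspores for each accession.
2. Prepare C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin.
3. Prepare half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside.
4. Plate three replicates of 15 anthers per accession on each.
5. Score embryos and callus separately at one and two months, and only then expand or drop an accession.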